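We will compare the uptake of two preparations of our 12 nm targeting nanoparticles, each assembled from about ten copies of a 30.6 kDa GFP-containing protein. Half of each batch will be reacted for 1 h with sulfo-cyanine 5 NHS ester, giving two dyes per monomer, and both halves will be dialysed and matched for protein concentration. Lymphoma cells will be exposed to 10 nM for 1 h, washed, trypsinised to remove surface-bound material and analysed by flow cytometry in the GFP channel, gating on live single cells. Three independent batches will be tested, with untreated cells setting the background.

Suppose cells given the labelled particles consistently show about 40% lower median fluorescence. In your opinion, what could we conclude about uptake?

This comparison assumes that both preparations emit the same green signal per particle, which is doubtful. GFP's emission tail overlaps Cy5 absorption modestly, but enough for energy transfer over a few nanometres. Dyes on GFP's surface lie only roughly 2–3 nm from its chromophore, and each particle carries about 20. Quenching could therefore plausibly account for the whole 40% drop. Matching protein concentration does not correct this, and it would recur in every batch.

Labelling might also genuinely reduce uptake by modifying lysines and surface charge. To separate these effects, measure the green fluorescence of both preparations at equal protein concentration with 488 nm excitation. If the labelled one is about 40% dimmer, that would explain the result, whereas equal brightness would support reduced uptake. Because digestion inside cells can alter quenching, confirm this with a quantitative anti-GFP immunoblot of trypsinised cells, using each preparation as its own standard.

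As it stands, you could not conclude that uptake is lower. The cells may contain just as many particles, each of them dimmer.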